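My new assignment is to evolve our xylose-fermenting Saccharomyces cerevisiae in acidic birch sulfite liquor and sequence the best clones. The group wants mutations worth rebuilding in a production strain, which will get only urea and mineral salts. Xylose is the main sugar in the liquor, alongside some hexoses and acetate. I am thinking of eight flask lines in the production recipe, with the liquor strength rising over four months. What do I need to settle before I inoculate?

First I must change the passaging conditions: all eight lines get 10 g/L yeast extract, and none is transferred below an OD600 of about 20. On urea and salts, lines become tolerant but stay thin, and even a quick starter can use the hexoses and acetate while leaving nearly all the xylose. Adding extract afterwards won't rescue it. I could end up mapping mutations in clones that waste our main sugar. My own hunch is that underfed cultures stop before they get to xylose, so only survival and an early start are rewarded.

I'll climb from 15% liquor toward 90%, moving up whenever lag and yield stop improving. I'll add 20 g/L xylose below 30% liquor and 10 g/L from there to 50%.

Only some lines raised this way perform well on urea, so isolates from all eight must be screened in 80% liquor with the production supplement, on final density as well as lag. Then I'll assay the finalists' residual xylose in that liquor at production pH. The clones that consume it there will go for sequencing.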